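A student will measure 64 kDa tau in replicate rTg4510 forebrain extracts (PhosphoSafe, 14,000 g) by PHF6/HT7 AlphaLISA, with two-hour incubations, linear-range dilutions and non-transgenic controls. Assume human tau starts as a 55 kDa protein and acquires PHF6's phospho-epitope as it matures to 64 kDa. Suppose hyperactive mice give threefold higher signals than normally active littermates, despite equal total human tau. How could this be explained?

Your assay produces light when PHF6 and HT7 bring donor and acceptor beads together, so it reports human tau carrying the PHF6 phospho-epitope. Since nothing is separated by size, it is fair to ask whether normal 55 kDa tau contributes. On your assumption, however, that form binds HT7 but lacks the PHF6 epitope, so it cannot complete the pair. Some partly matured molecules might register, but to explain the result they would have to supply much of the signal and be strongly enriched in hyperactive mice, which would itself indicate more tau moving towards 64 kDa. Unphosphorylated tau could compete for HT7, but equal totals and linear-range dilutions make that an unlikely source of a threefold difference.

The other consideration is what stays in the extract. A 14,000 g spin removes large aggregates while leaving soluble tau and many smaller assemblies, and assemblies with several epitopes may give a different signal per molecule. This could alter the exact ratio, so I would not equate threefold signal with precisely threefold mass in the whole forebrain. For it to erase the finding, normally active mice would need to hold just as much modified tau in a far less detectable form, and nothing here suggests that.

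The likeliest explanation is that hyperactive mice have a larger share of their extractable human tau in the hyperphosphorylated 64 kDa form, through faster conversion or slower dephosphorylation or clearance. Equal total tau fits this well, because phosphorylation changes the protein's state without adding molecules, and it argues against a simple difference in transgene expression. You can conclude that hyperactivity tracks the progression of tau pathology. That pathology may disturb the forebrain circuits controlling activity, although the comparison alone does not establish the direction of cause.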